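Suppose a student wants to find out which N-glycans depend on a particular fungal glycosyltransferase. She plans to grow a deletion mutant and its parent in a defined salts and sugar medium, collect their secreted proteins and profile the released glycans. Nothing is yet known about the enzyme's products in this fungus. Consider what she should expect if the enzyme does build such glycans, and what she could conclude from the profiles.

**1. Most people would first overlay the two profiles and look for a lost peak. Must there be one?**

No. The profiles can match even when the enzyme has a real role, since a mutant can only lose what its parent makes in that medium. In *Aspergillus fumigatus* AfS35, secreted proteins carry Och1-dependent N-glycans in Sabouraud broth, yet neither parent nor mutant shows them in minimal medium. The gene is probably expressed less there. For another gene or fungus, this is a risk to check.

**2. What experiment would give her a better chance of seeing a difference?**

She should grow the strains in her defined medium and a rich one side by side. The conditions that work for AfS35 are three days at 37 °C in 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre, at pH 5.6, although another fungus may need a different temperature. She should include the mutant complemented from a strong constitutive promoter such as *gpdA*, and process uninoculated broth to identify background. She then profiles glycans from equal amounts of secreted protein. A peak depends on the enzyme if the parent has it, the mutant and blank lack it, and complementation restores it.

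**3. How should she read the possible outcomes?**

If the defined medium shows the difference, she can keep using it. If only the rich medium does, the defined medium was concealing the defect, and she should continue in the rich one. A match in both is inconclusive and sends her to the constitutive strain. Additional peaks there mean that the enzyme can alter glycans when strongly expressed, without establishing that it does so at native levels. A lack of additional peaks does not exclude a role, and her next move in that case is to try other media.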